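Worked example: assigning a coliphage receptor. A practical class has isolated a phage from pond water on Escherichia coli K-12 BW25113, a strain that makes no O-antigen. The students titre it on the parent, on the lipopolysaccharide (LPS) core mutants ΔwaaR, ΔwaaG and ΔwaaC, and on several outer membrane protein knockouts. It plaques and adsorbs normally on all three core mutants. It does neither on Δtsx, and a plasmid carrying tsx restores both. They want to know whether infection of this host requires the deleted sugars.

The panel can be read at face value: the phage needs Tsx and does not need the deleted sugars.

Core truncations mislead when the parent is smooth. Shortening the core then strips away O-antigen as well, which can uncover a protein that the phage could not previously reach. The mutants may stay sensitive even though infection of the parent depends on a core sugar, and a side-branch deletion that preserves O-antigen is needed to reveal this. BW25113, however, has no O-antigen to lose. Parent and mutants are all rough, so neither a smooth branch mutant nor a separate rough control is called for.

Proceed with the parent as the reference. Divide each mutant's titre by the parent's titre to obtain the efficiency of plating. Calculate the adsorbed fraction as 1 − (supernatant titre / cell-free control titre). Normal values on the core mutants, together with loss and rescue through tsx, support Tsx as the receptor. State the conclusion for this strain, since the phage has not been tested on smooth hosts.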